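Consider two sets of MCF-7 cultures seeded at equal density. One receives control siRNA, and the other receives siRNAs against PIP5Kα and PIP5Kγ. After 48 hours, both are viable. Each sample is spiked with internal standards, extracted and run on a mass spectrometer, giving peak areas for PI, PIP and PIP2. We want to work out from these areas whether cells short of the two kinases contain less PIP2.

A peak area is the product of cell number N, lipid per cell, recovery and instrument response. Dividing by a matched internal standard and multiplying by the amount spiked removes the last two factors, leaving the amount A:

A(lipid) = N × lipid per cell.

Dividing A(PIP2) by A(PI) cancels N, which explains the ratio's precision. Comparing treated with control cultures then gives:

Fold change in PIP2 per cell = fold change in PIP2/PI × fold change in PI per cell.

Reading the ratio as an abundance sets the final term to one. Yet combined knockdown can lower PI in living cells. Suppose that term is 0.7. A flat ratio then means a 30% PIP2 loss, and constant PIP appears about 43% higher. The pattern imitates compensation, and replication cannot remove it.

The procedure follows from this.

First, measure the final term, because the size and generality of the PI decrease are unknown. Compare A(PI) between groups within each experiment, with counts or protein to help account for N. Retain the ratio if the confidence interval excludes any shift that would overturn your reading.

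Second, if PI changes, divide each A by an independent estimate of input.

Third, account for the noise this introduces. With coefficient of variation CV, estimated from controls, a fractional difference between groups of n has a standard error near CV × √(2/n). For 80% power, the change d must span about 2.8 standard errors, so n ≈ 16 × (CV/d)². If no available normalizer is precise enough, the change is undetermined.

Fourth, give PI less time to move. Apply a pan-PIP5K inhibitor for about 30 minutes, titrating in cells into the micromolar range while staying below its solubility limit. Measure PI again and confirm with a second inhibitor, though related compounds may share off-target effects.

Finally, if PIP2 abundance proves maintained, investigate compensation by blotting the remaining isoforms.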